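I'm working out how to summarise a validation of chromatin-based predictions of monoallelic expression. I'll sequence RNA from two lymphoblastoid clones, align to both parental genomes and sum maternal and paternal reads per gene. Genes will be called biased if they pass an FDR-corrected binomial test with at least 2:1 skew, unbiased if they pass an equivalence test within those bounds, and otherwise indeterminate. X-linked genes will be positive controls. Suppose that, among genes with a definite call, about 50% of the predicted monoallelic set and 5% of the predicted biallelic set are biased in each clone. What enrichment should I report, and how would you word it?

The ratio of the two rates is 50% divided by 5%, or ten. Its interpretation depends on whether the cells retain their allelic state and whether the calls treat both sets fairly.

A lymphoblastoid cell passes its allelic choice through division fairly stably, and brief washing and pelleting will not appreciably rebalance its existing transcripts. Drift or mixed clones would mostly weaken the skew, and strongly biased X-linked genes would argue against substantial mixing.

Coverage deserves more thought, because predicted monoallelic genes tend to be less expressed. Strong skew can be established with fewer reads than equivalence, so definite calls at low depth favour bias. However, the tests prevent noisy genes from being routinely counted as biased, and ambiguous ones are set aside. To erase the enrichment, selection would have to distort the relative odds nineteenfold, which is implausible unless most calls rest on very few reads. It could shift the exact figure, so the denominator should be explicit and the indeterminate fractions shown.

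The enrichment to report is about tenfold, as a ratio of proportions. Suitable wording would be: “Among genes with a definite allelic call, approximately 50% of predicted monoallelic genes showed significant bias of at least 2:1 in each clone, compared with 5% of predicted biallelic genes, a roughly tenfold enrichment.” Give the counts for each clone, excluding the X-linked controls, and retain the term “allelic bias”, since a 2:1 skew need not mean that one allele is silent.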